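People relearning to reach with a rotated cursor seem to improve unconsciously, judging by trials on which they are told to stop aiming. That reading misleads, probably because some deliberate aiming survives the instruction and is counted as unconscious learning.

Likewise, a yeast proteasome subunit, Rpt2, seems not to need its docking tail when only the last residue is removed. Deleting all three residues reveals a contribution, possibly because the shortened tail still grips. Both tests treat something reduced as if it were gone.

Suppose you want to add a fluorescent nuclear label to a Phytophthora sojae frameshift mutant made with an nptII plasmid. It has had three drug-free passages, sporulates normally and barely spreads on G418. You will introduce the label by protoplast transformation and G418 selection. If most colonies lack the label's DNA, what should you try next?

Your selection counts a faded activity as zero, and even a remnant can register in a sensitive test. Leftover nptII expression corresponds to the lingering aim or shortened tail. It lets untransformed cells form colonies, so you might blame a sound construct.

Unlike the tail, however, the gene needn't be deleted. A fully silent copy gives negligible background, and fresh nptII still confers resistance. We advise subculturing several mutants without drug, then choosing one with no growth on 50 µg/ml G418 and no nptII transcript by RT-PCR. Transform again once its protoplasts, given no plasmid, regenerate well without drug but yield nothing on G418.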